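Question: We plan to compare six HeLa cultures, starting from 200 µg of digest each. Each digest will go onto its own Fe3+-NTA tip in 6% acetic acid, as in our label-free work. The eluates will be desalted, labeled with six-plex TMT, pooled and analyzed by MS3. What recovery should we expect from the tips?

Best answer: Expect your usual recovery. A workflow combining a chemical tag with affinity capture does invite the question, since an appendage can disturb its carrier's contacts. A bulky tag on the A2A adenosine receptor's inner tail, for example, weakens signaling, probably by hindering its partner G protein.

But the tag must be attached when the binding happens. Phosphopeptides already carrying TMT tend to escape Fe3+-NTA in 6% acetic acid, so people who label first should load in 0.5%, near pH 3, and measure recovery with labeled material. Yours will have left the tips before they meet TMT. Keep your 6% buffer and established input, then desalt, label and pool as planned.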